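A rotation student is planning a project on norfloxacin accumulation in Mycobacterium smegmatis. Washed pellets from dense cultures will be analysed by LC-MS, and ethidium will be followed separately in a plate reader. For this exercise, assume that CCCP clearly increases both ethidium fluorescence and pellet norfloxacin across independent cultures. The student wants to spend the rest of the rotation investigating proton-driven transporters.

Question 1. How should the student express the drug result?

Both the pellet signal and the starting medium signal should be normalized to an internal standard. Accumulation is then A = pellet signal / (starting medium signal × optical density). The student should divide A with CCCP by A with vehicle for each culture and report the ratio with its uncertainty across cultures.

Question 2. Does it matter that the ethidium assay uses different conditions?

It does not affect this decision. Trouble arises when ethidium responds, the drug does not, and proton-driven candidates are discarded as a result. For linezolid in M. abscessus, that reasoning can throw out a protein that really does limit accumulation. Here norfloxacin responds in its own assay, so the conclusion borrows nothing from the dye. Proton-driven efflux is a sound lead, and there is no call to adjust the density or the CCCP dose.

Question 3. What should the student do next?

The task is now the ordinary one of finding the protein. A workable route begins with choosing candidates and confirming that their knockdown sensitizes cells. Each is depleted by inducible CRISPR interference for 18–24 hours, alongside uninduced cells, a non-targeting guide and non-hits from the same family.

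Half of each culture is fixed for an hour in paraformaldehyde, at 4% for LC-MS or 2% for ethidium. At either concentration, CCCP should increase ethidium only in the live half, whereas a known wall defect should increase it in both.

Cells at OD600 7.5 then receive 20 µM drug for four hours and are washed twice cold before LC-MS. Across replicates, a depleted-to-undepleted ratio exceeding one only in live cells suggests efflux. An increase in fixed cells as well suggests leakiness, and calcein AM provides a separate look at permeability.

Last, norfloxacin is remeasured after complementation with the guide-resistant operon or a comparably expressed, predicted inactive form. Rescue by the active form alone ties the protein to lower accumulation, though it stops short of proving pumping. The student should proceed with the proton-driven transporters as planned.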